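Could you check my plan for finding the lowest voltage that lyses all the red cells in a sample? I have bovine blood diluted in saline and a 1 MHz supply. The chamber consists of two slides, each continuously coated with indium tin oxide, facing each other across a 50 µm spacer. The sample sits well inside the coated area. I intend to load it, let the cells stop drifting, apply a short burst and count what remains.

Go ahead with your stationary test, using a fresh sample for each voltage. Resting cells give a misleading threshold when electrodes lie side by side on one surface. In saline near 1 MHz, negative dielectrophoresis then moves them from the strong field at the edges to shelter over the electrode centres, and flow is needed to expose them. Your continuous, facing electrodes produce an essentially uniform field, approximately voltage divided by gap, so there is no such shelter.

Fix the burst duration and cell concentration. Count intact cells in several fields of view, apply the burst, and recount after a fixed delay. Include an unpowered loading to reveal damage from handling. Bracket the threshold with coarse voltage steps, refine it with smaller ones, and repeat the lowest setting that leaves no intact cells.

Saline heats quickly, so monitor the chamber temperature and allow cooling between loadings. Discard runs approaching 50 °C, where heat itself starts damaging red cells. Report the voltage together with the gap, frequency, buffer and burst duration.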